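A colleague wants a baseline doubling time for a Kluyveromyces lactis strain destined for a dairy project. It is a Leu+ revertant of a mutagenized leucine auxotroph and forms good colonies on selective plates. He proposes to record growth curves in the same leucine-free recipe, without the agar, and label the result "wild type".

Colonies do not demonstrate full-speed growth. Pichia X-33, also restored from an auxotroph, grows more slowly in synthetic complete medium without histidine. He should grow replicates of his revertant and its unmutagenized ancestor with and without leucine, comparing lags and exponential slopes of ln(OD).

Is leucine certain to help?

No. For other restored strains the question is open. A benefit to the revertant alone would reveal its own limitation. He should supplement if it helps, and reserve "wild type" for the ancestor, since other mutations may remain.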